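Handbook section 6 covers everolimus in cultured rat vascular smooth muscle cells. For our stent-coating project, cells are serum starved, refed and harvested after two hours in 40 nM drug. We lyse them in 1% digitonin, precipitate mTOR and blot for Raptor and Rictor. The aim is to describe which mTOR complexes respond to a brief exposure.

1. Expect both partners to fall, even if phospho-AKT S473 holds steady. Everolimus is acutely selective for mTORC1 in signaling, but a precipitate reports which associations survive extraction.

2. Divide each partner by precipitated mTOR, then divide the drug ratio by the vehicle ratio. Never normalize to Rictor, because its decline would hide part of the Raptor loss.

3. Include starved, refed vehicle and refed drug dishes. Refeeding can raise Rictor recovery, so the starved dish helps separate a blocked rise from a loss.

4. Starve for twelve hours, with drug present for the last hour and one hour of refeeding. Complexes respond more slowly than phosphorylation.

5. Blot the same lysates for phospho-S6 and phospho-AKT, since recovery cannot tell you kinase output.

6. Run at least four matched biological replicates, because one blot can miss a modest drop. Confirm with a reciprocal precipitation.

7. Report lower Rictor as reduced recoverable association, since weakened complexes may separate during lysis.

These expectations rest mainly on one fibroblast line and detergent, so treat your first muscle cell series as a test of them.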